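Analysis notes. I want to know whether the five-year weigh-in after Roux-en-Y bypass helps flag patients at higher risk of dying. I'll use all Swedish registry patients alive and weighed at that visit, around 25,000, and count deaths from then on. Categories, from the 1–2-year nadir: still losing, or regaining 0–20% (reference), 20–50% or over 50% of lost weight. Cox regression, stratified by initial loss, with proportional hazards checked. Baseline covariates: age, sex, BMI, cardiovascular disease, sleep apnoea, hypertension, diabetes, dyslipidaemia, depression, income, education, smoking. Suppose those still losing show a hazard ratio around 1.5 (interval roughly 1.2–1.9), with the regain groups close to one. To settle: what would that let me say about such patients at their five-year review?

Let's follow one patient. She loses weight quickly after bypass, levels off in the first or second year, and would usually regain a little. Instead, she arrives at year five lighter still. She may be dieting successfully, or she may be living with malnutrition, alcohol problems or another illness. We classify her that day and count deaths only afterwards, so she gets no artificial credit for surviving to the visit.

What if a cancer, known or hidden, is taking the weight off and later kills her? That could explain some, or even much, of the excess mortality, and it would matter greatly if we claimed that weight loss causes death. But we are asking whether the scales flag someone at risk, and in her case they have done exactly that. Excluding such patients would remove people the review ought to notice. Splitting by known cancer could show how much of the warning is new to the clinician, but the overall association would remain valid.

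Is she like the patient to whom we will apply the result? People who miss follow-up may differ considerably, but our flag is only used on those who attend and are weighed, which is the population we analysed. Her state can change after she leaves, and the proportional hazards check will help show whether the warning fades.

We could therefore say that patients still losing weight at five years have about a 50% higher subsequent death rate, plausibly 20% to 90% higher, than those regaining 0–20% with similar baseline characteristics and initial loss. Regain carries no evident mortality warning. Continued loss is a reasonable prompt to ask whether it is intended and to look for nutritional problems or underlying disease. We should give absolute risks alongside the ratio, without implying that regaining weight would lower them.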